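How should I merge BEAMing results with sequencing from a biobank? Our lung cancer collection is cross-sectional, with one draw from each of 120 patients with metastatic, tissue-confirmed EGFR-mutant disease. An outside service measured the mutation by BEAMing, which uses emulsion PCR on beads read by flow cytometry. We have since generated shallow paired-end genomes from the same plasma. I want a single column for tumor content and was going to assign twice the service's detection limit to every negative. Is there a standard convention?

Your bead counts come from molecules spanning one EGFR site, whereas your sequencing reads come from all over the genome. BEAMing thus shares the blind spot of droplet PCR: if that site is underrepresented or its assay fails, tumor-rich plasma can test negative. Your substitution could assign a tiny value to a sample containing tens of percent.

1. Estimate tumor fraction in every sample with ichorCNA, using a normal panel and low-purity initialization. Even at 6×, those settings can leave a plateau near 5%. Many datasets instead reach below 3% or zero, and zero does not mean tumor-free.

2. Establish your own floor, which matters more than anything else here. Process healthy plasma that is absent from the panel and patient plasma known on other grounds to have low burden. Healthy material alone can make the floor look too low.

3. Divide the BEAMing positives into allele fraction quartiles and correlate the assays in each. If sequencing estimates flatten as allele fractions decline, enter "unquantifiable" for that band.

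4. Retain negatives well above the floor as plausibly real. Without serial draws, your checks are tissue copy number and clinical records. Also calculate exp(−300 × nanograms assayed × expected allele fraction), using the amount the service effectively analyzed. A tiny probability means that insufficient input does not explain the miss. How often true misses occur is uncertain.

5. For values under the floor, train a random forest on the BEAMing allele fractions. Give it chromosome-arm aneuploidy summaries, weights from a normal mixture fitted to fragment lengths, and the first two principal components of GC-corrected short-to-long ratios (100–150 bp over 151–220 bp, in 5 Mb bins). Keep its output labeled as allele fraction, because EGFR amplification breaks the usual doubling rule.

6. Test that model on patients excluded from training, examining low values separately. Its accuracy with BEAMing labels is something you will have to establish.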